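A hasty reader sees normal macrophage numbers in a mutant mouse's inflamed abdomen and concludes that the cells move normally. Their migration can nevertheless be impaired, with slower entry possibly offset by slower exit. The general point is that a population's size does not tell you its rate of arrival.

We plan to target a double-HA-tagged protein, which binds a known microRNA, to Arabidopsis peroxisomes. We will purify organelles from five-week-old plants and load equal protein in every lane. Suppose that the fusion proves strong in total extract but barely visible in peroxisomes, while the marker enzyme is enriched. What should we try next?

Here too, one census is standing in for a flow, although departures help set the number.

- The abdomen corresponds to the peroxisome.
- Recruitment corresponds to import.
- Emigration corresponds to possible degradation or export.

Slow exit may hide a defect in the mouse, whereas fast loss could suggest a nonexistent defect here and prompt needless recloning. Limited evidence shows that HA-tagged fusions can give this pattern while delivering RNA efficiently. Switching to an antibody against the protein is unlikely to help.

Next, assay the microRNA in peroxisomes purified in parallel from targeted and untargeted lines. Verify that both extracts contain it and that marker recovery matches. Repeat the fusion blot with more peroxisomal protein than the marker needs. Accept import if the microRNA reproducibly accumulates only with targeting, whatever the band's strength.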